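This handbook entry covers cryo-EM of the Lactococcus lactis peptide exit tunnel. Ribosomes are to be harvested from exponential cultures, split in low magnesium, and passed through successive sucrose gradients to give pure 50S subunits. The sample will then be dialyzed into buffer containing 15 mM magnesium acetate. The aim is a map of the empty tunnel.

Each micrograph records whatever the collected peak contains after dialysis. For intact 70S fractions of L. lactis, a species with long-form hibernation promoting factor, that includes numerous 100S dimers in at least one strain. Those dimers connect through 30S subunits, which this sample lacks.

1. Check ice thickness and particle spacing as usual, because these govern image quality.
2. Pick automatically and classify in 2D to remove damaged particles and contaminants.
3. Refine the particles as individual 50S subunits without a dimer count, since they cannot form 100S pairs.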